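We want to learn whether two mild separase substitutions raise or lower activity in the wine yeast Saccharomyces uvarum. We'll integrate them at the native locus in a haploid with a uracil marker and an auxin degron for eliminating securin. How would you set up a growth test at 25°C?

I'd pause at "eliminating". Interventions like this usually leave a fraction behind, and a fraction can be potent. Cultured animal cells keep abundant branched actin despite the branching inhibitor CK-666, possibly because serum blunts it.

In S. cerevisiae, securin that escapes a degron probably still activates separase while failing to contain it. Those cells can suffer from excess activity, whereas deletion strains can be harmed by alleles of either kind. I suspect your yeast could do likewise, in which case assuming a null would invert both assignments.

So begin with a known increase. Spot degron cells carrying low-copy wild-type ESP1 or empty vector, with and without auxin. Start at 500 µM and adjust until control growth is poor but scorable. Only if extra ESP1 reduces it further should you call better-growing mutants less active and worse-growing ones more active.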